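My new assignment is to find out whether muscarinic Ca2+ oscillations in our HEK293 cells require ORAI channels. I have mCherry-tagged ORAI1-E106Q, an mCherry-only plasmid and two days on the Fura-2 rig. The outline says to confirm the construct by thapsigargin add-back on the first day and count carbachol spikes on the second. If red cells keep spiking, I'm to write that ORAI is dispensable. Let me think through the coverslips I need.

The first day can't justify that sentence. In HEK293 cells, E106Q essentially erases the add-back while only partly inhibiting oscillations, yet deleting ORAI1, ORAI2 and ORAI3 together makes the spikes run down. I could end up dismissing channels that the cells need. A trickle of entry below Fura-2's detection limit is the likeliest reason. Nor can I borrow confidence from HSG salivary cells, where the same mutant largely stops oscillations.

What I need most is a no-entry comparison on the second day. I'll use 5 µM Gd3+ because it causes rundown, without claiming that it beats other checks. I won't use 1 mM, which also blocks extrusion and keeps cells spiking without entry.

That makes four groups: mCherry and confirmed E106Q expressers, each with and without Gd3+. Each gets 15 minutes of 10 µM carbachol in 2 mM Ca2+. Most untreated controls must oscillate, all groups must spike initially, and Gd3+ controls must fade, or I troubleshoot.

If Gd3+ cuts late spiking in mutant cells, I'll write "partial block". If they already fade like Gd3+ controls and it adds nothing, I'll write "functionally complete under these conditions".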